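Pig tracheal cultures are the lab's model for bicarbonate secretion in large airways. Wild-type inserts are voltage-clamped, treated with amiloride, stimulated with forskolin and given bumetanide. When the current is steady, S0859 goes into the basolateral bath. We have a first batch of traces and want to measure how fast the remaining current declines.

Record the S0859 response in CFTR-blocked inserts before fitting anything. In human bronchial cultures, the drug causes a small, passing rise that survives CFTR block and distorts fits begun at addition. Its sensitivity to CaCCinh-A01 suggests calcium-activated chloride channels, but the evidence is limited and pig cells need their own check.

1. Add amiloride, CFTRinh-172, forskolin and bumetanide, followed by S0859 or vehicle. Time any rise and note where current settles, because these determine the correction.
2. Do not subtract a control that ends below baseline. S0859 can lower current in pig cultures lacking CFTR, so you would cancel real inhibition.
3. Begin the fit after any rise has ended. Alternatively, pretreat apically with CaCCinh-A01, but first show that it eliminates the rise and preserves the forskolin response, because it can also block CFTR.
4. Fit I(t) = I∞ + A·exp(−t/τ) for the plateau, amplitude and apparent time constant.
5. Shift the window later to test that τ holds. If little decline remains outside the rise, give plateau inhibition alone.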